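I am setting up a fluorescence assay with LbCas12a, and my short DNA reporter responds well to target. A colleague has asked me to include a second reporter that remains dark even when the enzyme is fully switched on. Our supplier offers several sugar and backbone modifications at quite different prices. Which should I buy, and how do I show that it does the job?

Buy a reporter made entirely of locked nucleic acid (LNA). Despite their reputation, complete 2′-O-methyl and phosphorothioate modifications still allow cleavage by activated LbCas12a, so those reporters brighten and inflate your background. Partial LNA only slows or steers cutting.

Reports are few and conflicting, so test your purchase. Run it with and without target for longer than your assay, beside plain DNA. Its two traces should overlap while the DNA signal rises strongly with target. Finally, confirm on a denaturing gel that it stays full length without shorter products.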